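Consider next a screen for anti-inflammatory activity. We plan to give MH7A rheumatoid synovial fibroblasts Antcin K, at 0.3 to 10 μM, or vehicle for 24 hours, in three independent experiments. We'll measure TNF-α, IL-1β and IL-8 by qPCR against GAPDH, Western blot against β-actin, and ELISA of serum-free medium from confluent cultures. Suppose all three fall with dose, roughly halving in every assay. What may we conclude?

Let's follow one fibroblast. It sits in a confluent sheet, takes up Antcin K and spends a day secreting into serum-free medium. Confluent fibroblasts generally tolerate that well, and vehicle cells face the same conditions.

Could our cell be dying by harvest? Losing half the cells would halve the ELISA signal, but it would also remove their GAPDH and actin, leaving the normalized qPCR and blot values roughly unchanged. We see those halve too, so the remaining cells contain less cytokine message and protein. Ruptured cells would also tend to spill IL-1β into the medium.

Could it be alive but too sick to transcribe? Short-lived cytokine messages would then fade before GAPDH. However, that requires a substantial shutdown, and injury often raises IL-8. A graded, matching fall in all three at no more than 10 μM makes this the less likely reading, and a parallel viability assay would be a cheap confirmation.

We may conclude that Antcin K dose-dependently lowers basal TNF-α, IL-1β and IL-8 expression and secretion in MH7A cells, by about half. That is a reasonable anti-inflammatory hit in vitro, with its mechanism and its effect on stimulated cells or arthritic joints still to be established.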